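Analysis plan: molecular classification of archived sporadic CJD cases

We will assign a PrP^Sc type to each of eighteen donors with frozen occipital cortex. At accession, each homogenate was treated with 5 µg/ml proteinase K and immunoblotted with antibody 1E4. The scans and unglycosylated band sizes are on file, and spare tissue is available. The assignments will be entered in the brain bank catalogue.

Ordinarily, 19 kDa is scored as type 2, but that rule fails for mildly digested samples probed with 1E4. Type 1 and protease-sensitive abnormal PrP can produce the same band, so the accession scans will yield no assignments.

We will digest fresh aliquots across 0–100 µg/ml and score only bands surviving above 25 µg/ml (21 kDa, type 1; 19 kDa, type 2). Samples losing all signal will remain untyped. Because the artifact is sparsely documented, controls will set the scoring dose, normally at least 50 µg/ml: both reference types must size correctly, with non-CJD tissue blank.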